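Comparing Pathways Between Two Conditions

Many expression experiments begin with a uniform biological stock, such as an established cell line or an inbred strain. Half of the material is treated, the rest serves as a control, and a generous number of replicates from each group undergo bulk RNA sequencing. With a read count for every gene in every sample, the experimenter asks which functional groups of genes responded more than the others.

Most analysts reach for gene-set enrichment analysis (GSEA) with phenotype permutation, the customary option when replicates are plentiful. Uniform material can defeat it. With little biological variation, the default signal-to-noise score rises with expression level, and a handful of heavily read, changed genes can lift an otherwise ordinary set. Relabeled samples lack such scores, so the set is wrongly declared enriched.

Two checks should therefore come first. Estimate dispersion from unnormalized counts using edgeR. Then, using median-of-ratios normalized counts, divide each gene's difference in group means by the sum of its group standard deviations. Display these scores as boxplots of 1,000 genes, from least to most abundant.

Keep phenotype permutation when dispersions largely exceed 0.1 and the boxes stop widening after a few tens of reads. When they continue to widen, use preranked GSEA on the complete signed ranking, with unweighted scoring and gene-set permutation. This alternative can overstate significance for correlated genes, so important conclusions also need a correlation-aware test such as camera.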